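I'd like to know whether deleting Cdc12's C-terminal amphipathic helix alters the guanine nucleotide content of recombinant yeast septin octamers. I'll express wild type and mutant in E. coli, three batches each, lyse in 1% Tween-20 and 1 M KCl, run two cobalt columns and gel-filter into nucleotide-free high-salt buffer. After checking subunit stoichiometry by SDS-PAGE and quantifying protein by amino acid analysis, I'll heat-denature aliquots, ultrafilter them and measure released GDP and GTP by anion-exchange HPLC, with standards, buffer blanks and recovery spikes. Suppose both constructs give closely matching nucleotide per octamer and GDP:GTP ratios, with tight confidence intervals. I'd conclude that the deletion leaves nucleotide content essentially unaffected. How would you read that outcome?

Matching numbers could mislead if the preparation forced both constructs to the same value, so that is where I would look first. Two cobalt columns and gel filtration without nucleotide allow loosely bound GDP or GTP to escape, and give hydrolysis time to proceed. Differences in exchange or hydrolysis rate could therefore disappear. However, septin nucleotides are largely buried between paired G domains and generally exchange slowly in assembled complexes. Your claim also concerns what the recombinant octamers contain, and a substantial loss of retention in the mutant would register in that measurement.

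Could the signal come from something common to both preparations? Free bacterial nucleotides should be removed by the columns. A contaminating GTPase would have to be abundant to rival several nucleotides per octamer, so it should appear on the gel. Loss of Cdc12 or its neighbors would disturb the checked stoichiometry, and amino acid analysis avoids the error that bound nucleotide introduces into ultraviolet protein measurements.

Recovery spikes test degradation and filtration losses, but they cannot prove that bound nucleotide was released. Still, binding is noncovalent and depends on a folded pocket that heating destroys. Incomplete release would have to hide precisely the pool that differs, in both amount and composition, which seems unlikely.

I also wonder about the detergent and salt, because the helix binds membranes. Tween-20 could occupy it or strip associated lipid, and high salt suppresses filament formation. That would matter for a claim about membrane-dependent regulation. Here, those conditions provide comparable soluble octamers, and the helix lies at the end of a long extension away from the nucleotide pocket, making an unchanged content physically reasonable.

I would go ahead as planned and accept your reading that the deletion leaves the nucleotide content of the purified recombinant octamers essentially unaffected. I am fairly confident, and consider the risk of a concealed, substantial difference low.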